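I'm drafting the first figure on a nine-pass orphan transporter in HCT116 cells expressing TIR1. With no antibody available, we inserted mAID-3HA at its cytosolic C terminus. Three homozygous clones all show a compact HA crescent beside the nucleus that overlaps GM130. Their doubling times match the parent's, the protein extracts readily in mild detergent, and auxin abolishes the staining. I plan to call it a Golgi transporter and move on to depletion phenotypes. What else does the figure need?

It needs a knock-in with 3HA and no degron, and the organelle you name should come from that line. Your crescent might be the native location, or it might be fusion protein delayed in transit. Three clones would share any such delay. Loss with auxin establishes the signal's identity, extraction says little about its address, and a minor pool in the right place could account for normal doubling.

Delete the mAID sequence from your donor, leaving the arms, linker and untranslated region as they are. Edit the same parent with the same guide and keep several clones. Map their HA signal against an organelle panel at different cell-cycle stages, in case residence is temporary.

Then stain both sets of clones together, without auxin, including GM130 and calnexin. Score each cell as masked HA intensity over total HA intensity, both after background subtraction. A gap between constructs that exceeds clonal scatter indicates a tag effect. If the new line marks another structure, overexpose the degron samples to look for traces there. On a shared blot, allow for the degron's mass and check whether the ratio of intact to shorter forms has changed, which would suggest a processing difference.

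In a disagreement, favor 3HA for now. Seek confirmation from a different tagging site or from mass spectrometry of fractionated unedited cells. That matters especially if the new line also looks Golgi-localized.

Your present clones remain useful even if the fusion is misplaced. Require normal untreated behavior, efficient degradation and rescue by a nondegradable copy, then reproduce the phenotype with siRNA. If they fall short, reposition the degron or deplete another way. Molecular readouts need both untreated clones and parent plus auxin, since healthy cells can already be biochemically altered.

There is too little evidence to give you odds for mammalian cells or to blame tag size specifically. The direct comparison will tell you about yours.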